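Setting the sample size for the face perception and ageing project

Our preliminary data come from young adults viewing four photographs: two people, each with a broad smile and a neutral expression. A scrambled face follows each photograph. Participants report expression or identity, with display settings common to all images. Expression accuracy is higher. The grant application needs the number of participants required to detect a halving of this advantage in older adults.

Establish the advantage before powering for it. If bright teeth survive masking, seeing nothing suggests "neutral" but reveals nothing about identity. You could be budgeting to measure guessing.

1. Pilot present/absent detection in both age groups, since visibility may differ. Use 50% blanks, a jittered mask and interleaved intervals from chance to ceiling.
2. Obtain d′ = z(hit rate) − z(false-alarm rate) per participant, photograph and interval, with shared blanks and bootstrapped limits. Pooled accuracy conceals poorly seen photographs.
3. Adjust individual contrasts or replace photographs until detection matches at intermediate intervals, then retest. This is the essential step, because it removes the clue.
4. Remeasure the advantage off floor and ceiling, keeping each photograph's settings across tasks. Include a detection block, as the benefit of matching remains unproven.
5. Use about 16(SD/Δ)² participants per group for 80% power at two-sided 5% significance. Here Δ is half the remeasured advantage, and SD is its standard deviation across people. If guessing supplied half the original gap, you need roughly four times as many participants at the same SD.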